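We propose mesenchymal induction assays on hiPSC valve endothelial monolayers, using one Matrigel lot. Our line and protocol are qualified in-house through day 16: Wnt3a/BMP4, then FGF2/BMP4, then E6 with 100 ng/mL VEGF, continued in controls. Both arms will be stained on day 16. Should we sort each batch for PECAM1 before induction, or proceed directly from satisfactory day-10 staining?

Matrix variation would be the obvious objection, but a single lot removes it. Admitting cells on an early marker does recall Leishmania, where a restored gene can make protein in culture yet none detectable in the insect where it is needed. Such checks mislead when they part company with the endpoint, as when valve cells stain well and later drift, probably from specification with BMP4 and TGFβ1.

Your specification uses neither, and continued VEGF keeps such cells largely stable. Because results vary between labs, each line needs an endpoint check, which your qualification already supplies.

Take the second option, since sorting adds handling for an untested benefit. Accept batches on day-10 staining, replace VEGF with 100 ng/mL FGF2 and 50 ng/mL TGFβ1 in induced wells, and read both arms on day 16 as proposed.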